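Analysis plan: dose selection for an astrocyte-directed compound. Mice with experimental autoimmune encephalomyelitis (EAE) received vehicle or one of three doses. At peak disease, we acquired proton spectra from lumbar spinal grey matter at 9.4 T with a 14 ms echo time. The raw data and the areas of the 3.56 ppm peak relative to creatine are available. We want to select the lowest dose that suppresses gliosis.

Dose selection will rest on astrocyte and microglial staining. Although brain convention treats this peak as the glial marker myo-inositol, glycine appears to dominate it in mouse lumbar grey matter. Ranking doses by peak area could therefore rank their effects on glycine.

We will fit both metabolites from the start, using a sequence-matched basis out to 4.2 ppm. If myo-inositol's Cramér-Rao bounds mostly exceed about 15%, its dose response will be reported as undetermined. Because evidence for glycine dominance is limited, we will check whether removing glycine worsens residuals at 3.45–3.65 ppm.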